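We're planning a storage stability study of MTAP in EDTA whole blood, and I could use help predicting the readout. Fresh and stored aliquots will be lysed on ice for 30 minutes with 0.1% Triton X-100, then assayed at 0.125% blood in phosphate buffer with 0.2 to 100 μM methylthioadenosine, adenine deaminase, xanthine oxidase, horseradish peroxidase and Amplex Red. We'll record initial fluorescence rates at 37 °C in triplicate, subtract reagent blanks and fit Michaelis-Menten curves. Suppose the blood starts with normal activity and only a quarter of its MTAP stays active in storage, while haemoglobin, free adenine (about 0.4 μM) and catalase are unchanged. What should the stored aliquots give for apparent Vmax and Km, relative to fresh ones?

Vmax scales with the amount of active enzyme, whereas Km is a property of the molecules that remain active. Haemoglobin and catalase can suppress the fluorescence yield, but since both are unchanged, that proportional loss should cancel between stored and fresh samples.

Endogenous adenine does feed the detection reactions, and reagent blanks would not remove it. However, 0.125% blood is an 800-fold dilution, leaving 0.5 nM adenine. That is just 0.25% of the lowest substrate concentration, and it is consumed once, so it cannot sustain a competing rate.

Hypoxanthine can accumulate during storage and also generate peroxide. Even an illustrative 100 µM in blood becomes about 0.13 µM in the well, which excess xanthine oxidase should clear as a brief early burst. Letting that settle before adding methylthioadenosine keeps it out of the fitted slope.

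The stored aliquots should therefore give an apparent Vmax about 25% of the fresh value, with essentially unchanged apparent Km. Rates should fall about fourfold at every substrate concentration, leaving the curve the same shape, although the weaker signal will make the stored Km somewhat less precise.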